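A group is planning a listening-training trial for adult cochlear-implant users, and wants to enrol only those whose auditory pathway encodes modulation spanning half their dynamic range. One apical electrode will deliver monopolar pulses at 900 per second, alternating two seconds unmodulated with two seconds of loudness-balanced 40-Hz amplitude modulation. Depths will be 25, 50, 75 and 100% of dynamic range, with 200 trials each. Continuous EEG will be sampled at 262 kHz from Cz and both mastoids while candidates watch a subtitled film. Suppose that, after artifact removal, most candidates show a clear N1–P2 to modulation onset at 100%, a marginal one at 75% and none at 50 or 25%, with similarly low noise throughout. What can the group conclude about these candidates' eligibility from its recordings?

The enrolment criterion concerns whether the pathway encodes modulation at 50% depth, whereas N1–P2 reflects a cortical response to a change. With loudness balanced, the switch to modulation may be a weak event even when the fluctuations that follow are faithfully represented.

Noise is similarly low throughout, so poorer recordings do not explain the missing responses. Two hundred trials is a reasonable number, and a subtitled film should keep candidates awake. The clear response at 100% argues against an ineffective electrode or artifact removal that erases everything. However, a response that shrinks with depth will sink below detection at some point, and that point need not be where encoding stops. Transitions every two seconds could reduce it further through adaptation.

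The same recordings contain a more direct measure. Neurons following the envelope should produce a steady-state response at 40 Hz, a frequency at which awake adults usually respond strongly. Each depth supplies 400 seconds of modulated stimulation, and an ordinary N1–P2 analysis would filter out or ignore this activity.

The difficulty is that the stimulation artifact also carries 40 Hz. Monopolar artifacts are large, and pulses arrive only 1.1 milliseconds apart. Sampling at 262 kHz should resolve each pulse well enough to blank it and model its tail, but any residue could still imitate neural following. Timing can help separate them, because artifact should track the stimulus almost instantly, while a neural response should build up and briefly outlast the modulation.

My reading is that the group cannot yet call these candidates ineligible. It should judge each person by the 40-Hz steady-state response at 50% depth in the existing data, using Cz against the mastoid opposite the implant. The one essential check is that the cleaned signal shows a neural delay at modulation onset and offset, with contaminated cases left undetermined. I am confident that the absent N1–P2 does not justify exclusion, and I expect some of these candidates to qualify, although how many remains unknown.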